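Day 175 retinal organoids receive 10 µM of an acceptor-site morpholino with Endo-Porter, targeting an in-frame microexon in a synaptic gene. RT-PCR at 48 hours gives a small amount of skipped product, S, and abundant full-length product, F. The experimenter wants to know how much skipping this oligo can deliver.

Follow 100 × S / (S + F) for at least four weeks, comparing single and weekly doses. To see why, let p be the fraction of new transcripts skipped and k the mRNA turnover rate. With steady transcription and equally stable isoforms, the measured fraction f obeys df/dt = k(p − f), so f lags p. If stable oligo slowly enters nuclei that never divide, p also rises. This model is untested, but plan for roughly a third skipped by week four, or over half with weekly dosing. Add time and doses first, because toxicity begins near 25 µM.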